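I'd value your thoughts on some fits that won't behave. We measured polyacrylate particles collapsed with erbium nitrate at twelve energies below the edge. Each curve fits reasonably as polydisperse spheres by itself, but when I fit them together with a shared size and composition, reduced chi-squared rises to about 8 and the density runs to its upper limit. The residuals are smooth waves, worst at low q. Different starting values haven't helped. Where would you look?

My first suspect is the uniform sphere. If erbium is distributed differently from the polymer, the apparent size changes with energy. Separate fits absorb that, while a shared radius leaves waves.

To check, plot the individually fitted radii and forward intensities against both f′ and acquisition order. A radius that follows f′ calls for a core and shell with separate erbium contents. Share the geometry, allow water in both regions, and include free erbium in the solvent.

A trend with acquisition order suggests aggregation or beam damage. If you scanned monotonically, the two trends are confounded, so compare early and late frames or repeat the first energy. Drop the affected frames, and next time flow the sample and shuffle the energies.

If the radius holds steady, look at scaling. Allow each curve a factor restrained to 1 or 2%, since free factors would swallow the anomalous signal. Check absolute calibration and any fixed concentration too, as either can drive density to its limit. Misfit mainly near the edge points to f′, so refine one shared energy offset.

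If the same low-q residual appears at every energy, raise the minimum q. Recovery of a sensible density suggests you need an aggregate term or structure factor.

Should none of this work, use a Stuhrmann decomposition and model the nonresonant and cross terms, which are the best determined.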